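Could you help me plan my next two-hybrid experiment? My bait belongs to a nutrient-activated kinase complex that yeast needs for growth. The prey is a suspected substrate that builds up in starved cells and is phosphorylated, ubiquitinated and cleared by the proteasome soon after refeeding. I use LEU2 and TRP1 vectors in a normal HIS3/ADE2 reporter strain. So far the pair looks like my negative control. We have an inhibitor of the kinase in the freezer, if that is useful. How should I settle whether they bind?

Your plates are effectively a three-day refeeding, so there may be almost no prey available to bind. The change that matters most is to block the proteasome in the agar itself, using 75 µM MG-132 with 0.003% SDS and 0.5% DMSO. A normal reporter strain can form colonies on this.

Leave the kinase inhibitor in the freezer for now. Enough to save the prey is likely to stop the growth you are measuring, and less may not save it. You would also be drugging your bait. With MG-132, the kinase can keep working while its marked substrate survives.

Start by dissolving MG-132 at 7.1 mg/mL in DMSO, which is 15 mM. Prepare synthetic dextrose agar lacking leucine and tryptophan, another batch also lacking histidine, and a third lacking adenine in place of histidine. Combining those selections could cost you a faint signal.

When the autoclaved agar reaches roughly 55°C, mix in 5 mL of stock and 0.3 mL of 10% SDS for each liter. The detergent matters because yeast otherwise takes up the inhibitor poorly. Make all three media with just solvent and detergent too.

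Adjust cultures of your pair, bait plus positive prey, and bait plus negative prey to an OD600 of 1. Spot a tenfold series of each on all six plate types and leave them at 30°C for three days.

You have a positive if your pair beats the negative control on one selective plate while the two grow similarly without reporter selection. Seeing this only with MG-132 would fit binding masked by turnover. Follow up with purified proteins, since the drug spares many other substrates.

Treat the dose as provisional, because support for it is limited. If controls are sickly only on drug plates, lower it. If your pair stays negative, immunoblot to confirm that the prey actually accumulated. Weak expression, an unsuitable fusion orientation or destruction in the vacuole would each need a different fix.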